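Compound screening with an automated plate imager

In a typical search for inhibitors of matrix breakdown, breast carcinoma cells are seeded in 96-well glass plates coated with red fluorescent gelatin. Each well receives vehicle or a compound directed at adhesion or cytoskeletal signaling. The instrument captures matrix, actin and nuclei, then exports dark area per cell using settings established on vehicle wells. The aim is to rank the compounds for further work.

Review raw images from every compound and dose for torn coating before accepting any ranking. Drugs that alter adhesion or contraction can make cells peel back a layer that stays secure in vehicle wells. The instrument records the bare glass as proteolysis, so a useful inhibitor may rank as inactive or even stimulatory.

Hide the well identities and display matrix beside actin. Flag clean-edged openings bordered by bright pleats, retaining unrimmed dark spots as probable digestion. Do not sort by size alone, because genuine spots coalesce. Remove flagged openings and pleats before the software estimates background or segments degradation. Rerun with a uniform threshold, dividing degraded area by nuclei from the retained regions.

Beside each score, list damaged area, the share of cells removed, and the percentage with actin puncta over digested spots. Compare rankings with and without removal across independent plates, and leave inseparable wells unranked.

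Appearance is an unvalidated guide, so retest doubtful compounds with GM6001 added. Openings that survive metalloprotease inhibition are likely to be mechanical.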